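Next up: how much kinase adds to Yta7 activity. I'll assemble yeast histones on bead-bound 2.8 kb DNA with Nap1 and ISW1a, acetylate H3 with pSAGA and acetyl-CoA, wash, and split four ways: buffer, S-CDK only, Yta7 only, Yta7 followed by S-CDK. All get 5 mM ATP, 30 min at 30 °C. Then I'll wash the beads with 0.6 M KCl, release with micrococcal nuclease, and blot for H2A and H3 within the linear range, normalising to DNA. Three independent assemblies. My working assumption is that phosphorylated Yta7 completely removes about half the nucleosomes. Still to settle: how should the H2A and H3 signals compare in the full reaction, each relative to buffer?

Each nucleosome carries two copies each of H2A and H3, so complete removal sends equal fractions of both into the discarded supernatant. Histones that rebind loosely should mostly leave in the salt wash, while surviving nucleosomes are released by nuclease and reach the blot.

The wash could also strip those survivors, taking H2A–H2B first. However, 0.6 M KCl is only near the onset of dimer loss, which becomes substantial at roughly 0.8 M and above, and H3–H4 needs well over 1 M. Modest background loss also occurs in the buffer sample and divides out. Separating the two signals would require the remaining nucleosomes to be much more salt-sensitive after Yta7 treatment, which complete removal does not imply.

The DNA reference could mislead if it counted only nuclease-protected fragments, since these disappear along with the histones. Measuring DNA in an aliquot of washed beads before digestion avoids this.

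On the working assumption, H2A and H3 should therefore both fall to about 0.5 of their buffer values, giving a normalised H2A/H3 ratio near one. The kinase contribution is the additional loss beyond Yta7 alone, allowing for any change with S-CDK alone.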